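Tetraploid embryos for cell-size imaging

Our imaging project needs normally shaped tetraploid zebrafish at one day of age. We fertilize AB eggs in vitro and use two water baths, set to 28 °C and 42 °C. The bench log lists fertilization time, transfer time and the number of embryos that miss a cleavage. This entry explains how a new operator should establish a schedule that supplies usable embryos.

1. Plan to heat at 42 °C for two minutes, beginning 18 minutes after fertilization at 28 °C. This targets the roughly two-minute interval between pronuclear fusion and prophase. The customary 13- and 22-minute starts also double genomes, but strike more vulnerable stages.
2. Locate that interval, because it can drift. Stain DNA, α-tubulin and γ-tubulin in untreated embryos fixed at two-minute steps from 10 to 30 minutes.
3. Bracket it in two-minute steps across several clutches, including both customary starts. Wider spacing can skip the peak, and the default rests on modest evidence.
4. Transfer embryos in mesh-bottomed tubes so that heating has sharp limits.
5. Sort at 35–45 and 50–60 minutes for a one-division lag. Accept stalls at one or two cells, because stall type does not establish health. Reject irregular cleavage and acellular patches.
6. Select the schedule by normal one-day embryos per embryo treated. Stall counts mislead, since about two thirds of clean stalls may end up deformed or dead.
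7. Verify 100 chromosomes in spreads. Image early, because tetraploids die by about day five on any schedule.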